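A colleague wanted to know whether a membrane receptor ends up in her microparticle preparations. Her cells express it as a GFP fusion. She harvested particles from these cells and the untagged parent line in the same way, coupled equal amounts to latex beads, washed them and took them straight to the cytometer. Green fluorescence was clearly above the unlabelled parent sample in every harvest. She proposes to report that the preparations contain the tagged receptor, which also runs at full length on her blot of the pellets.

Her reading is sound. A shift on particle-coated beads becomes doubtful when it comes from a fluorescent antibody, because antibodies can stick to latex or to microparticles that lack their target. In that situation an unstained or isotype sample can understate the background, and the same antibody has to be tested on antigen-negative particles and on blocked, empty beads.

Here the light comes from GFP made by the cells, and the beads went into the cytometer without meeting any antibody. There is therefore no antibody background to measure and no staining order to reconsider. The relevant background is the natural fluorescence of beads and particles, which her unlabelled sample already supplies.

She should go ahead with the ordinary analysis. That means gating on single beads, keeping instrument settings fixed, subtracting the unlabelled median from the GFP median and reporting the difference with its spread across harvests. The blot supports attributing the fluorescence to the intact fusion, and her statement that the preparations contain the tagged receptor can stand as written.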